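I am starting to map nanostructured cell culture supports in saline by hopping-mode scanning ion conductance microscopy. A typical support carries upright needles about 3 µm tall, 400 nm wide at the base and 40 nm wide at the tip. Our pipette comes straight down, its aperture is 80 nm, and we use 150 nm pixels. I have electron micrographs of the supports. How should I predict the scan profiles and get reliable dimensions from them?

The usual approach is to convolve the needle with the pipette shape, which predicts widened peaks of full height. Its flaw is the assumption that every surface stops the pipette. The instrument records height only when current falls to the setpoint, and a wall running alongside the pipette barely obstructs that current. The pipette can descend to the substrate and miss the whole 3 µm.

1. Check detectability first. For height H, the wall angle from vertical is arctan[(base width − tip width)/(2H)], or about 3.4° here. Your apex is also narrower than the aperture and far below the pixel spacing, so expect a nearly flat trace. Smaller pixels sample the apex better but leave the walls just as hard to sense.
2. Tilt the pipette and its hopping axis so that the aperture faces the wall more directly. An angle of θ = 33° above the substrate is a reasonable start and can leave room for a water-immersion objective over opaque supports.
3. For isolated needles, make the hops longer than H/sin θ, about 5.5 µm. Expect a shadow of H/tan θ, about 4.6 µm, and rotate the support to reach hidden faces.
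4. Correct the slope and convert to substrate coordinates, because raw needles will resemble steps. Height is w sin θ + u cos θ, where w points back along the pipette and u is perpendicular to it and upward.
5. Compare shape and spacing with your micrographs. Measure noise on a calibration grid at the working angle, since tilting can increase it.

These formulas are planning estimates. Evidence for the disappearance is limited, no critical angle is established, and sideways contact has not been excluded. Try your aperture, setpoint and pixel size on a known array, then inspect it for damage. Model broadening only once you know the needles register.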